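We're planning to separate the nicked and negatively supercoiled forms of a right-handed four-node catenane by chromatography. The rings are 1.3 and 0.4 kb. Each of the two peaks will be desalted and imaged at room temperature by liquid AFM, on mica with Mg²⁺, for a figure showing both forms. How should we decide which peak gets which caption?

Your figure will attach solution identities to flattened molecules. Flattening can undo one kind of folding and spare another, so the sample that was more coiled in the tube needn't look it.

On your mica, most plectonemic crossings disappear, but the right-handed link still induces positive writhe. That probably loops up a nicked large ring, while negative supercoiling counters the loop. Captioning the tighter shapes as supercoiled would swap your panels.

Expect more clustering in the nicked peak and more open shapes in the supercoiled one, and establish identity independently. Run each peak on agarose beside a portion nicked in both rings. The supercoiled peak should run faster and slow down on nicking, while the nicked peak should stay put. Image nicked and supercoiled unlinked plasmids in the same buffer to show readers how few crossings survive. Then caption from the gel, and give shape frequencies for all molecules, including those you cannot trace.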